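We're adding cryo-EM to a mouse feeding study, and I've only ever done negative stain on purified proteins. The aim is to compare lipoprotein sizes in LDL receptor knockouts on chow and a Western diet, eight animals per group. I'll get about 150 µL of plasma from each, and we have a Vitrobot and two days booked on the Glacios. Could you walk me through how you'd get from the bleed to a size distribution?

I'd float the lipoproteins together in one spin, freeze each mouse separately and measure diameters directly from micrographs. Rehearse on spare plasma from both diets first, because concentration is the hardest part.

1. Fast the mice for four to six hours, bleed into EDTA and spin at 2,000 g for 15 minutes at 4 °C. Save 20 µL for cholesterol and triglycerides. Keep the rest unfrozen and make grids within three days.
2. Bring 100 µL to 1.063 g/mL with KBr and fill the tube with solution of matching density. Spin at about 400,000 g for three hours in a benchtop ultracentrifuge, then collect the whole top layer, containing VLDL through LDL. For HDL too, use 1.21 g/mL and spin longer.
3. Dialyse into 20 mM HEPES, 150 mM NaCl, pH 7.4, since KBr ruins contrast.
4. Try 0.3, 1 and 3 mg/mL protein in the pilot, well above negative stain concentrations. Western diet samples will probably need more dilution.
5. Apply 3 µL to glow-discharged R1.2/1.3 grids at 20 °C and 100% humidity, blot for three to five seconds and plunge into ethane. Make three grids per mouse. If holes are empty, apply sample repeatedly or use thin continuous carbon.
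6. Image eight mice daily, mixing groups, as the autoloader holds twelve grids. Use about 2 Å per pixel, 3 µm underfocus and 30 to 40 electrons per Å², taking 100 to 200 images each. Cover thick and thin ice, because particles sort by size.
7. Measure at least 500 particles per mouse in Fiji, blinded, using area-equivalent diameter. Expect LDL around 20 to 25 nm and VLDL mostly 30 to 80 nm. Flattened or angular particles can reflect ordered core lipids.
8. Compare each animal's median and fraction above 30 nm, so n is eight per group.

Without an ultracentrifuge, use Superose 6 size exclusion. It dilutes the sample, but gives a useful independent cholesterol profile. Don't substitute a 35 nm vesicle column, which depletes LDL, or a 100 kDa spin filter alone, which can leave enough plasma protein to hide it. Either would skew your sizes upward.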